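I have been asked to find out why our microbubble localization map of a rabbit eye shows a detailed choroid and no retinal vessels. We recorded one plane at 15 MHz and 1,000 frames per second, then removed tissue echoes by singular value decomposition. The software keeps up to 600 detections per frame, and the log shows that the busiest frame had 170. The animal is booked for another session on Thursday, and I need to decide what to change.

Most people would first check the probe position, since rabbit retinal vessels occupy only a horizontal band. Is there a reason to hold off? A detection cap can erase a faint layer when frames fill it, probably because brighter peaks take every slot. That would call for an uncapped rerun first. But our busiest frame used 170 of 600 slots, so nothing was discarded and uncapping would give the same map. I will check the plane and aim through the band on Thursday, then examine filter losses, sensitivity and perfusion if needed.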